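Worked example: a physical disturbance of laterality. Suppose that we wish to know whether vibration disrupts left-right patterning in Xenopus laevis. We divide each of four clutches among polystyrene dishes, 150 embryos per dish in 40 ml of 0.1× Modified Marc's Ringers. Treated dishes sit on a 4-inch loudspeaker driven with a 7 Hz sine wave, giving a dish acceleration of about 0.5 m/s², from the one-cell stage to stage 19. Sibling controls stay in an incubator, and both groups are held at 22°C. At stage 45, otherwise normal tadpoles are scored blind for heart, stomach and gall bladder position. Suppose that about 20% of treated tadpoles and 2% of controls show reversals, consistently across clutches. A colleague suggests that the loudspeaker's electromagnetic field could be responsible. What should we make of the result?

Organ position records whether early left-right signalling went wrong, but not what disturbed it, so your colleague's suggestion deserves a rough calculation. Without any treatment effect, both groups should sit near 2%. A consistent 20% in otherwise normal siblings needs a cause.

The voice coil does produce an alternating magnetic field, but at 7 Hz it induces very little. Allowing roughly 0.1 mT at a dish a few centimetres in radius gives about 0.0001 V/m in the medium. Embryos generate their own fields of volts to tens of volts per metre, so even a hundredfold underestimate leaves a wide gap. The permanent magnet might add a few millitesla, whereas established magnetic effects on frog cleavage require fields of around a tesla or more. Coil heating could matter, since temperature affects development, but both groups are held at 22°C.

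The mechanical stimulus is much more substantial. Your acceleration is about 5% of gravity, moving the dish roughly a quarter of a millimetre each way, seven times a second. That can slosh the medium and jostle embryos throughout cortical rotation, early cleavage and the cilia-driven flow that establishes laterality.

I would conclude that vibration disrupts left-right patterning under these conditions, with the electromagnetic field an unlikely explanation. A dish supported independently just above the running speaker would answer your colleague directly, and I would expect about 2% reversals there. The result does not yet tell you which developmental step is sensitive, which shorter exposure windows could narrow down.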